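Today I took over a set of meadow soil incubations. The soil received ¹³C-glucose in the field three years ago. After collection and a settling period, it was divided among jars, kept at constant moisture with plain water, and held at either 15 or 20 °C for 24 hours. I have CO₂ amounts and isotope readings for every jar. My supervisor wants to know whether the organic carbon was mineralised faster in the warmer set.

I should compare total CO₂ production per gram of dry soil between the two temperatures. For each jar, I'll convert the rise in concentration into a mass of carbon, allowing for headspace volume, temperature and dissolved CO₂, and divide by soil mass and elapsed time. Then I'll calculate warm minus cool, with a confidence interval from the replicates.

Seeing glucose in the records did make me pause. Just after a sugar addition, microbes may use it as fuel while taking organic matter apart for nitrogen. Native respiration can then understate breakdown, and I would want ¹⁵N pool dilution running beside it.

But this glucose went in three years ago. The free sugar is long gone, and the remaining label sits in biomass, residues and other organic matter. Neither set received fresh substrate to switch to, so I have no such reason to add a nitrogen assay.

I'll go ahead with the usual reading. More CO₂ from the warm jars means faster carbon mineralisation over those 24 hours.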